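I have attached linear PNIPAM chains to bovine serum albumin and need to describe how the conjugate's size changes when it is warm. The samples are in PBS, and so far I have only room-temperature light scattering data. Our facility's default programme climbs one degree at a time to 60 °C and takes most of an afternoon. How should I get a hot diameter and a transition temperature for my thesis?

Get the hot diameter by heating in one fast jump and reading promptly. These chains are uncrosslinked, so the objects they form depend on how quickly they cross the transition, with faster heating giving smaller sizes. In PBS they can also keep aggregating for hours, potentially reaching micrometres. Your default programme would mix both effects into one number.

1. Prepare a PBS sample and a water control at the same concentration, since concentration can also affect globule size.
2. Take five readings at 25 °C, about 10 seconds apart. Inspect the volume distribution. A peak around 10–25 nm can mean free polymer, although your dissolved conjugate may overlap with it.
3. Go directly to 60 °C at about 10 °C/min or faster, recording the rate the liquid really achieves.
4. Allow about 30 seconds and take five readings. Let the water control settle longer if it drifts. Don't wait for a plateau in PBS, where a rising size may be aggregation.
5. Cool to 25 °C, check that the starting distribution returns, and complete three to five cycles. Precipitates formed in salt may need prolonged cold storage to redissolve.
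6. Find the transition on a separate aliquot, using 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Expect a larger final size.
7. If the endpoints disagree, run continuous ramps from 0.1 °C/min to your maximum, resetting at 25 °C each time. Fit hot diameter as d = a − b·log₁₀(rate). Evidence for this curve's shape is thin, so check that it describes your conjugate.
8. Report both diameters and 100 × (1 − hot/cold), together with heating rate, distribution weighting, medium and time since heating. A negative value means growth, which is possible when dissolved molecules assemble.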